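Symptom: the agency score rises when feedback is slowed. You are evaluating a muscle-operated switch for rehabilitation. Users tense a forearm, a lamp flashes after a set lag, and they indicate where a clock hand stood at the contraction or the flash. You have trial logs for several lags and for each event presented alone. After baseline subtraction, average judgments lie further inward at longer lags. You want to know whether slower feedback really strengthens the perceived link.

Possible cause: users occasionally time the flash when asked about the contraction, or vice versa. This displaces each mean by about the slip rate times the lag, so a constant rate produces a growing score. The effect can be statistically reliable.

Check: divide each shift by its lag. If both ratios are a few percent, rare slips could suffice. With means alone, say only that reports shifted.

Remedy:

1. Restore trimmed trials and measure all reports from the contraction. Cutoffs can miss slips and remove true, intermittent binding.
2. Build each user's normal densities from baseline means and variances, fA for contraction and fO for flash, adding the lag to the flash mean.
3. Estimate one p by maximum likelihood, using (1 − p)fA + p·fO for contraction reports and the reverse for flash reports.
4. Compare AIC against p = 0 and against causal-inference models, which integrate the signals according to how probably they are related. Gaps under about 2.5 are ties.
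5. Present p, model counts and results with and without users favoring slips, settling that rule before fitting.

Simulate your lags and trial counts to confirm that the models are distinguishable.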